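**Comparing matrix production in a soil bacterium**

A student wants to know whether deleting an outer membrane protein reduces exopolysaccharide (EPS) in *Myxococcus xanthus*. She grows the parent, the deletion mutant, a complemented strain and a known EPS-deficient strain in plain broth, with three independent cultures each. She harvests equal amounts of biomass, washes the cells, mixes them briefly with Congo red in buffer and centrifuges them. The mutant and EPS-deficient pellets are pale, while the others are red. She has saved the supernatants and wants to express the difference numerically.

The usual dye-depletion calculation is appropriate here. Congo red can mislead when bacteria must grow in its presence, because ordinary staining concentrations can inhibit envelope mutants and leave less material to stain. Such experiments require colony counts with and without dye, together with independent stains. These cells, however, grew in plain broth and met the dye only after equal biomass had been collected. Growth inhibition cannot have caused the difference, so the student can proceed as follows.

1. Prepare a cell-free reference with the same starting dye concentration, buffer and volume as the samples, and handle it in the same way.

2. Make sure that each supernatant is clear. Centrifuge it again if necessary, since suspended cells scatter light.

3. Zero the spectrophotometer with buffer and read the reference and supernatants at 490 nm. If readings exceed the linear range, dilute all of them by the same factor.

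4. Calculate the fraction of dye bound as 1 − (supernatant absorbance / reference absorbance). Multiply by the mass of dye added to obtain the mass bound. Because the tubes contained equal biomass, these values can be compared directly.

5. Divide each value by the parent's mean. Plot all three cultures for each strain, with their mean and spread.

6. Examine the controls. The EPS-deficient strain shows how much dye binds to other cell material. A return toward parental binding in the complemented strain ties the change to the deleted gene.

If the readings confirm the appearance of the pellets, she should report reduced Congo red binding, restored by complementation and consistent with less cell-associated EPS. The result is a relative measure, because Congo red is not specific to one polymer and washing removes material released into the broth.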